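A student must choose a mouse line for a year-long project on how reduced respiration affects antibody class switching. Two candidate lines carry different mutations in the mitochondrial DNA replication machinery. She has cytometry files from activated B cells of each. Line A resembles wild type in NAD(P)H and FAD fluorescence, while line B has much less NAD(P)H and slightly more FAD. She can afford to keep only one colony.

A hasty choice would discard line B as a strong respirer, although it may have exactly the defect she needs.

**1. Why might its high FAD/(NAD(P)H+FAD) ratio mislead her?**

The expectation that poor respiration lowers the ratio comes from acute inhibition. B cells with a chronic mitochondrial DNA replication defect can stay near resting NAD(P)H after activation. Their ratio then exceeds that of controls even though they consume less oxygen.

**2. Which experiment should guide her choice?**

She should equilibrate resting and activated cells from both lines and wild type for 45–60 minutes, with and without glucose. Resting cells expose a missing activation gain, and defined media control for glycolytic compensation. After a baseline reading, she should add oligomycin, titrated around 10 µM, and await a plateau. Little NAD(P)H increase, alongside a clear rise in wild type, identifies the likely defective line.

**3. What must she confirm before closing a colony?**

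She must measure oxygen consumption in both lines. Evidence for the reversal is limited and inconsistent across labs, and the ratio alone cannot rank genotypes.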